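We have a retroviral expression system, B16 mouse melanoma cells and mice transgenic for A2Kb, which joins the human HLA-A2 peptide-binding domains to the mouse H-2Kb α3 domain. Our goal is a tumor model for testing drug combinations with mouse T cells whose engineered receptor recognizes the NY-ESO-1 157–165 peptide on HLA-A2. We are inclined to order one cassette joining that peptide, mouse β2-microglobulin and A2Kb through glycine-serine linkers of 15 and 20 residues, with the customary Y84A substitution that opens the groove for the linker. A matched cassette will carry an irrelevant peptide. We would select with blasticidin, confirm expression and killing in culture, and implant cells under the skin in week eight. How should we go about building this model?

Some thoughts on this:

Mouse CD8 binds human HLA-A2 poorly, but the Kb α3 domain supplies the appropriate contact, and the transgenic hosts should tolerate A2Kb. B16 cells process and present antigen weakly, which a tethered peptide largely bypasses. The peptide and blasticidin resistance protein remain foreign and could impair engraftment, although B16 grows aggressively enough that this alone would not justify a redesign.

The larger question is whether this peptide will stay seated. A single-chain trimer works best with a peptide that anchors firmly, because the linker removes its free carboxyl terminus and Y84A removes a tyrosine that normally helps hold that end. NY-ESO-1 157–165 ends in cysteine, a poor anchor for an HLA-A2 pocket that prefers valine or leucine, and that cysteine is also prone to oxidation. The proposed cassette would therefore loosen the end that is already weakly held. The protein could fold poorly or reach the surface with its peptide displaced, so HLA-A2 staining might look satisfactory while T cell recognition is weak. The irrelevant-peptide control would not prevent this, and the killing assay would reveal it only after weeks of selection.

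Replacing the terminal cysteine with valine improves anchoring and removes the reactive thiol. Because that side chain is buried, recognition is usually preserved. Better anchoring would only help, however, if the surrounding molecule presents properly. Does a customary groove modification transfer to human domains resting on mouse α3 and mouse β2-microglobulin? Structural arguments could support either answer, so the guidance here rests on what was observed when such constructs were tested. With mouse β2-microglobulin, both Y84A and disulfide-trapped versions can give no T cell response. The better-supported design combines human β2-microglobulin, native Y84 and H74L. Support is limited to one epitope and receptor family, and which change matters remains unclear.

The model should therefore start with the human β2-microglobulin leader, the peptide, a cysteine-free 15-residue linker, human β2-microglobulin, the 20-residue linker and A2Kb carrying H74L with Y84 intact. The irrelevant control should match, and the valine substitution can stay in reserve. Success is reasonably likely but needs confirming through an early killing assay, with peptide-pulsed A2Kb cells as the positive control. A small implantation pilot against parental B16 should then check that the foreign proteins do not impair growth.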